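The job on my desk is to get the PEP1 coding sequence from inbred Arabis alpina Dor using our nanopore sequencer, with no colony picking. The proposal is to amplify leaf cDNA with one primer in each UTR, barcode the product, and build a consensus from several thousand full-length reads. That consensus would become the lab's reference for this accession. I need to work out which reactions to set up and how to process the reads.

Thousands of reads will describe whatever the PCR made, so the primers need my attention first. In Dor, two copies of exon 1 join the same downstream exons, and the forward primer decides which form dominates the product. One primer mostly recovers a form that accounts for just a few percent of leaf transcripts. Greater depth cannot undo that, and a single consensus could erase the main form.

I'll split the cDNA between two reactions that share a reverse primer. One gets the proposed forward primer. For the other, my first try will be just upstream of the start codon, where both transcripts probably have the site.

Each product gets its own barcode. I'll group reads by their first exon and UTR, build a consensus for each group, and keep small groups with consistent differences. The counts stay separate by primer, and I won't treat them as expression levels.

To locate the source of each form, I can sequence the genomic locus plus roughly 10 kb upstream. Both coding sequences will go into our reference, labelled by exon copy.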